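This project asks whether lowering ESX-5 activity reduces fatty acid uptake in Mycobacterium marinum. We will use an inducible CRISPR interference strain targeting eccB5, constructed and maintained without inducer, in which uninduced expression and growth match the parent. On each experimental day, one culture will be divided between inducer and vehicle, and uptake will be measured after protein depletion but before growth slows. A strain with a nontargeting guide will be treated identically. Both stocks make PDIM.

The primary analysis will be a paired comparison of induced and vehicle-treated cultures. We considered whether strain history calls for additional screening. Stable ESX-5 core knockouts must survive without a normally essential system, which selects for envelope leaks that PDIM analysis can miss. They warrant ampicillin testing of parent, mutant and complemented mutant. Our strain was isolated and propagated with ESX-5 working, so that selection never operated. Each pair also shares one starting population, and measurement precedes any outgrowth of suppressors. We will proceed without that screen.

For each independent culture, we will normalize uptake rate to biomass and calculate the logarithm of the induced-to-vehicle ratio. We will compare these values between targeting and nontargeting strains to account for effects of the inducer, and report the difference as a fold change with a 95% confidence interval. Immunoblots will verify depletion, and viable counts will check survival. A reduction specific to the targeting guide will be attributed to ESX-5 knockdown, recognizing that interference may also silence downstream genes in the operon.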